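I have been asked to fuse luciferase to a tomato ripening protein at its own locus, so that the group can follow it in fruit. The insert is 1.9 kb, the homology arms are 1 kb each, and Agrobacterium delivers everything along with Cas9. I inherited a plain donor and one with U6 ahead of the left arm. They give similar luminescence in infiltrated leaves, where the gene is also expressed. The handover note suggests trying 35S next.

Before swapping promoters, I should ask what has actually failed. It is U6 at one end, reading one way. The same promoter can do nothing on the left yet help severalfold from the right. Early polymerase III termination is no reason to drop it either, since opening the donor duplex may not need a complete transcript.

So I need a third matched donor, with U6 outside the right arm, reading backward through the insert. In all three, guide sites must flank the whole module to release it from the T-DNA. The luciferase should be in frame and contain an intron, so bacteria cannot supply the signal.

I will infiltrate with identical nuclease and guides, read after two days, and divide each activity by the plain donor's, in at least three independent experiments. The winner goes into tissue culture. Settling for the plain donor now could leave me with no lines.

The evidence on placement is thin and the mechanism is unproven, so I will let my tomato locus decide which end to use.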